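A hasty reader, seeing equal numbers of parasite vacuoles coated with host defence proteins, would decide that a kinase does nothing to the coating. Yet strong interferon induction can hide its effect, possibly by supplying more target than the kinase can handle. Weak induction exposes it.

Similarly, chloroquine can reduce the antigen-display molecules on dendritic cells while T cells still respond normally to added peptide, probably because plentiful peptide saturates the response. Both tests are generous enough to overlook a real loss.

**Exercise**

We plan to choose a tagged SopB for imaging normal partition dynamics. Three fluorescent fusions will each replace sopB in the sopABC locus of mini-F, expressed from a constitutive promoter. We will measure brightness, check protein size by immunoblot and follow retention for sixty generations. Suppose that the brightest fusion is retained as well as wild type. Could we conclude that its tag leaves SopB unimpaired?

**Solution**

The fusion would be certified by one final outcome, and outcomes can level off well below full activity. Retention corresponds to the vacuole count or T cell response, and the tag to the kinase or drug. The generous condition is expression beside the centromere. We might therefore film a damaged protein and call its behaviour normal.

We could conclude only that the fusion suffices in this layout, which hides substantial SopB defects even with a constitutive promoter. The reason is unknown, and unlike the cases above, the remedy isn't a lower dose.

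Supply each whole operon from a compatible low-copy vector to a sopC plasmid without partition or killing genes. Set expression so that untagged wild type stabilizes fully, include empty vector, and select only for the supply vector. Check that protein levels match, then report fusion loss relative to wild type in both layouts.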